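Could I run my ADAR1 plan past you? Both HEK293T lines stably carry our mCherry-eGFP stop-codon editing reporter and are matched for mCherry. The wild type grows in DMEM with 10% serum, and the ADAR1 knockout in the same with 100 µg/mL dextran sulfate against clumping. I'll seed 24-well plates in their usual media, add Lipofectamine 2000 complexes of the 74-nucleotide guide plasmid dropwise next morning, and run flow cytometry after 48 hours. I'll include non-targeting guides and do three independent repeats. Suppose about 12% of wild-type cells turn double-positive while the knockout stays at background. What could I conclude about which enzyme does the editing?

I first ask what separates these wells besides ADAR1. The knockout will be transfected in 100 µg/mL dextran sulfate, while the wild type will not. Dextran sulfate is a strong polyanion, and Lipofectamine 2000 relies on positive charge to hold DNA and attach to cells. The polymer can coat the complexes, displace their DNA and compete with cell-surface binding.

Is there enough to matter? A typical 0.5 mL well would contain 50 µg of dextran sulfate against roughly 0.5 µg of plasmid, about a hundredfold excess by mass. Forming the complexes beforehand won't protect them once they enter that medium. I would expect delivery to fall severely, quite possibly enough to turn 12% into background even with ADAR1 present.

Would the controls reveal that? Matched mCherry shows that the integrated reporter is expressed equally, but says nothing about guide uptake. Non-targeting guides give background whether or not they enter, and three repeats would reproduce the same block. ADAR1 is the likeliest editor, since HEK293T cells have little ADAR2, but that expectation comes from outside this comparison.

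I could therefore conclude that the guide supports reporter editing in wild-type cells, but not which enzyme is responsible, because the knockout probably received little guide. I would wash out the dextran sulfate, passage and seed both lines in identical medium without it, and keep it out through transfection. I would also put a separate marker, such as BFP, on the guide plasmid and compare editing at matched BFP levels. If transfected knockout cells still stay at background, and editing returns with active but not catalytically dead ADAR1, I could assign the editing to ADAR1.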